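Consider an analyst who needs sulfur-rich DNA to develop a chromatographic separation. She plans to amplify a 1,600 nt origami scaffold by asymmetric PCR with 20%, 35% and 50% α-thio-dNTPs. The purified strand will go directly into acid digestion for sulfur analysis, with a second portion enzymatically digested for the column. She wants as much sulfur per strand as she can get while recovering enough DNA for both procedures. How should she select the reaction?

Most people would first run the three reactions on a gel and take the highest substitution that gives enough full-length product. Here that is the right approach.

The same choice can go wrong when the strand is meant to become a small wireframe particle. Scaffold made with 35% or more analogue can fold less efficiently, and its particles can survive serum less well than those made with 20%. Synthesis continues even at 50%, so yield gives no warning. For that purpose, one starts at 20% and compares folding and survival with an unmodified control.

This analyst's strand goes straight from purification to digestion. It never has to bind staples or hold a shape, so impaired folding cannot affect her result. What matters is the amount of DNA and its sulfur content, which her own analysis will measure.

She should confirm the product length, purify away unincorporated nucleotides so that they do not add to the sulfur reading, and quantify the recovered DNA. If the 50% reaction supplies enough, she should use it.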